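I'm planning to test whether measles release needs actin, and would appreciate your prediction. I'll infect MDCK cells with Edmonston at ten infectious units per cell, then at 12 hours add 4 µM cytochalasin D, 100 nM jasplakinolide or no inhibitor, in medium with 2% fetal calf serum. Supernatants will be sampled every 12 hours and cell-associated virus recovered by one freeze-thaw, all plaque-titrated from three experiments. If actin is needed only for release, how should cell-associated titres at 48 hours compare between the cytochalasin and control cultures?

Your plaque assay counts anything in the freeze-thaw lysate that can start an infection. For measles, that includes attached virions, buds broken free, and probably membrane fragments carrying nucleocapsids and glycoproteins. Most measles infectivity normally stays with the cells, often roughly 90% or more. You might expect blocked release to cause a pile-up, but retaining the remaining tenth would raise the cell-associated titre only about 1.1-fold, well within plaque assay variation.

I would consider whether 36 hours of drug could lower the yield through toxicity. Cytochalasin will change cell shape, loosen junctions and stop cytokinesis, but these changes need not stop viral RNA or protein synthesis. At your multiplicity, infection is established before treatment and depends little on further spread. Mimicking a tenfold release defect would take the loss of most productive capacity, which seems unlikely and would also lower the cell-associated titre. Your design therefore already checks for it. Just pellet any floating cells and include them in the cell fraction, so that detachment doesn't masquerade as lost production.

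Carried-over drug could also interfere with the plaque assay, but removing the medium and serially diluting the lysate should leave it far below an active concentration.

If actin is needed only for release, I expect cell-associated titres at 48 hours to be about the same in cytochalasin and control cultures, within roughly twofold, while supernatant titres fall. The absence of a rise would not count against your hypothesis. If actin were irrelevant, both fractions would match the controls, whereas a large fall in both would point to an earlier defect or toxicity. Compare the released fraction of total infectivity, allowing for what you removed in earlier samples. Because freeze-thawing can liberate unfinished particles, that pattern would place the defect in late assembly or release without identifying the exact step.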